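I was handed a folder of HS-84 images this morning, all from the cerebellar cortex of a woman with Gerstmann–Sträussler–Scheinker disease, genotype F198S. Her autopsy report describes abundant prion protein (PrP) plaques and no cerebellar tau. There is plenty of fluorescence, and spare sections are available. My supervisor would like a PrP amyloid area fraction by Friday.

The F198S genotype is what stops me. In this cerebellum, HS-84 may leave real cores unlit and brighten only their surroundings, probably deposited amyloid-β (Aβ). Having no tau eliminates one competing target, but it doesn't make the signal PrP.

I'll stain the spares with thioflavin S and antibodies to mid-region PrP and Aβ, then divide confirmed core area, without Aβ rims, by tissue area. Since the evidence behind this worry is sparse, I'll also look up those same cores in the HS-84 images. If they're dark there, they still count as amyloid.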